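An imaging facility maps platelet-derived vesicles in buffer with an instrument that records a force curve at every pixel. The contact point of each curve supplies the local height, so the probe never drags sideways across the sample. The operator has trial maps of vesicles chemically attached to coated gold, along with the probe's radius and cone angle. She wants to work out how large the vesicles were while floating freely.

Each map results from three successive events: capture, deformation and tracing by the tip. We can work backward through them.

**Tracing.** Take a tip of radius r and half-angle θ touching a rounded particle much taller than r. At half height, contact with the cone's flank gives an apparent width W ≈ [D + 2r(1 − sin θ)]/cos θ. The particle's diameter is therefore D ≈ W cos θ − 2r(1 − sin θ).

**Deformation.** An ellipsoid of height H has volume πD²H/6. Equating this to a free sphere's volume, πd³/6, gives d = (D²H)^(1/3).

**Capture.** That equality assumes volume was conserved, and using it for a population assumes representative binding. If a fraction f of the volume remains, the formula returns f^(1/3) times the original diameter. The map contains neither f nor the vesicles that washed away. Gentle probing cannot help, because these losses precede scanning.

The surface must therefore be right from the start. EDC/NHS on mixed carboxyl/methyl monolayers can give diameters about half as large as they should be. Poly-L-lysine/glutaraldehyde on mica tends to preserve more particles and more height. The procedure follows from this.

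1. Incubate freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes.
2. Follow with 100–200 µL of 0.2% aqueous glutaraldehyde, then about 15 µL of vesicles in amine-free buffer, for 30 minutes apiece. Rinse thoroughly with PBS, pH 7.2, after all three incubations.
3. Map under PBS within a day, using a cantilever near 0.1 N/m, and calculate d for about 100 particles.
4. Plot H/D against d. A negative slope reveals greater flattening of larger vesicles.
5. Test the assumptions against electron microscopy of the same stock, since the surface ranking is only lightly tested. Sparse fields lacking large vesicles suggest rupture or selection, while overly wide particles of normal height suggest aggregates. If the checks fail, change surfaces and keep the better match.

Report H/D as an immobilized shape, because even this mica leaves it around 0.6–0.7.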